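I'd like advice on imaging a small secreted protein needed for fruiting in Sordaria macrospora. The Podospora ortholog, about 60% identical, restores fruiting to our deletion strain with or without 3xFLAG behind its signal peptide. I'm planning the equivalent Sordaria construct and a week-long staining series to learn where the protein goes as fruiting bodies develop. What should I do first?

Your evidence for that tag comes entirely from the Podospora protein. With small secreted fungal proteins, a tag that one ortholog tolerates can inactivate another at the same position, even while the fusion reaches its usual compartment. Convincing staining would therefore not establish function.

Transform the deletion strain with tagged and untagged Sordaria constructs sharing their signal peptide and regulatory sequences. Count fruiting bodies in about three independent tagged lines beside the untagged complement, empty-vector mutant and wild type. Start the staining series once a fusion restores fruiting comparably to the untagged gene.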